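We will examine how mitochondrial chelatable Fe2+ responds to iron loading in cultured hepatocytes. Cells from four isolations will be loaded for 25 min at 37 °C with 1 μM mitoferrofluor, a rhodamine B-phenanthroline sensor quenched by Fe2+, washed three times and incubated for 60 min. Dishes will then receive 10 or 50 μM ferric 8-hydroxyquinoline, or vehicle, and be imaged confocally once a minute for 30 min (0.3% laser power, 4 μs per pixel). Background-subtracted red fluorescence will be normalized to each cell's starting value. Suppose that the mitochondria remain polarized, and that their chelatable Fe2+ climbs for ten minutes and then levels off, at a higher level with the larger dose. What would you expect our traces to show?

I expect the signal to move opposite to the iron, since red fluorescence comes from sensor that has not bound Fe2+. The hydroxyquinoline carries ferric iron across membranes, and the cell reduces it to the form that quenches. With polarization maintained and an hour allowed after washing, dye redistribution should contribute little.

Could bleaching imitate that decline? About thirty scans at 0.3% power and 4 μs per pixel are a light exposure for a rhodamine. To lose even 20%, each scan would have to destroy roughly 0.7% of the dye, whereas I would expect a few percent loss in total. Bleaching would also appear in the vehicle dishes, and would neither depend on iron dose nor stop at ten minutes.

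I also wonder whether 10 μM could quench nearly all the sensor, leaving no room for the larger dose to register. That would require mitochondrial iron to approach the binding capacity of a dye that is strongly concentrated there. Some compression is plausible, but I would suspect full saturation only if both traces reached the same floor and further iron produced no change.

I expect vehicle traces to stay close to 1, while iron-treated traces fall over about ten minutes and then flatten. The 50 μM trace should fall faster and settle lower than the 10 μM trace, though by much less than a fivefold difference in quenching. I would read those declines as rises in mitochondrial chelatable Fe2+, without converting them to concentrations unless the sensor is calibrated.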